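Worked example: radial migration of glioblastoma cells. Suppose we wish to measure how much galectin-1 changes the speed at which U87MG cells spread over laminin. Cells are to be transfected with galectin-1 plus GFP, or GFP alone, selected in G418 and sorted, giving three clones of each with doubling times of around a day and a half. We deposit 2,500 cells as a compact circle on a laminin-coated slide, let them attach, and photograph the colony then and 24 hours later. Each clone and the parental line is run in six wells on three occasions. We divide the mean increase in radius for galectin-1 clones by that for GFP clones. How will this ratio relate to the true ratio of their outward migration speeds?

The increase in radius, divided by 24 hours, estimates the average speed at which the colony's edge advances. Both groups are followed for the same time, so time cancels when we take the ratio. Subtracting the starting radius also allows for small differences in how the cells were deposited.

Colonies gain cells as well as spreading, so we should ask whether faster division in the galectin-1 clones could pass for faster movement. With a doubling time of 36 hours, cell number rises about 1.6-fold during the assay. Even if the colony had to expand to keep its density constant, the radius would rise only by the square root of that, or about 26%.

For division to create a false difference, the groups would need appreciably different growth rates, and here both double in around a day and a half. Suppose a small difference had been missed, say 33 hours against 36. The radius factors would be about 1.29 and 1.26. For a starting radius of roughly 500 μm, that is a gap of around 15 μm, whereas motile glioma cells on laminin can advance by roughly a few hundred micrometres in a day.

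Nor is the shared growth simply added to the distance travelled. U87MG cells crawl out as a loose fringe and the colony thins as it spreads, so new cells largely fill space behind the edge. The position of that edge is set mainly by crawling.

Using three clones per group limits the influence of any one unusual clone, and the parental line shows whether GFP and selection have shifted the baseline.

The measured ratio should therefore be close to the true ratio of outward migration speeds, within clonal and experimental scatter. If galectin-1 makes cells move outward 1.5 times as fast, we should obtain about 1.5.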